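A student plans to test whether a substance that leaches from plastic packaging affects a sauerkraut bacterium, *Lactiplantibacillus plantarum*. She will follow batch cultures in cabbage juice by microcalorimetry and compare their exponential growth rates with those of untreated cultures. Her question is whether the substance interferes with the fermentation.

**1. Would matching growth rates settle her question?**

No. They say nothing about later phases. One *Lactococcus lactis* strain grows almost normally at first in uranyl, yet its second heat peak is suppressed. Her own system needs checking for such behaviour.

**2. How should she check?**

She should split one inoculum among triplicate vehicle controls and two doses bracketing the expected exposure, then record until heat output has almost ceased. After subtracting cell-free blanks, she should superimpose plots of heat flow versus accumulated heat, retaining time plots for lag. Above all, she should compare the later peaks. Changes exceeding replicate scatter and what the initial slope predicts reveal a late effect, though not its cause.

**3. Suppose a fit gives a higher maximal rate but lower apparent nutrient affinity. What should she conclude?**

These shifts can cancel in the initial rate. They describe an altered curve and are no proof of compensation by the cells. She should report both, along with the extrapolated heat at nutrient exhaustion, for each phase.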